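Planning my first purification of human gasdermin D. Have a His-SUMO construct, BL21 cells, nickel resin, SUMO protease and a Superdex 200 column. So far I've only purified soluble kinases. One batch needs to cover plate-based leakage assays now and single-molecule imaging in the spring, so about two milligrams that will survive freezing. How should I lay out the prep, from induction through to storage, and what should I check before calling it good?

Full-length gasdermin D is soluble and autoinhibited, so your kinase experience will transfer well. I'd grow 4 L and run nickel capture, tag removal, reverse nickel and gel filtration over two days. Check that your cells are BL21(DE3) if the promoter is T7.

Grow at 37 °C to an OD600 of 0.6 to 0.8, cool, and induce with 0.2 to 0.5 mM IPTG overnight at 18 °C. Lyse cold in 25 mM Tris pH 8, 300 mM NaCl, 20 mM imidazole and 1 mM TCEP, with nuclease and EDTA-free protease inhibitors. Leave out detergent, since traces make liposomes leak. Bind to 3 mL of resin, wash with 30 to 40 mM imidazole, and elute with 300 mM.

Add SUMO protease at about 1:100 and dialyze overnight at 4 °C to remove imidazole. Pass it back over nickel, then run the Superdex in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Keep the monomer, about 53 kDa, and discard the void. If soluble yield is poor, try 16 °C and a strain supplying rare tRNAs.

Concentrate to 1 to 2 mg/mL, add 10% glycerol, and flash-freeze 10 to 20 µL aliquots for storage at −80 °C. Box the spring supply separately now. Imaging will need a label, so trial that early. Random maleimide labeling can hit Cys191 and impair pore formation, making a sortase or other site-specific tag worth adding before you grow.

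For imaging, dilute into buffer without reductant and account for carryover, including from the caspase. At a few nanomolar protein, 1 mM TCEP, DTT or 2-mercaptoethanol can suppress stable membrane binding of mouse gasdermin D. This may not hold in every lab or for the human protein, so compare spot density with and without reductant before interpreting oligomer sizes.

Call it good when you have a clean band, an A260/A280 near 0.6, ideally the correct intact mass, and a thawed aliquot that remains monomeric and active. You'll also need caspase-1 or caspase-4, because SUMO removal doesn't activate it. Cleavage should give fragments of about 31 and 22 kDa. A few hundred nanomolar should release dye from liposomes containing 10 to 20% cardiolipin, while uncleaved protein and caspase alone stay near baseline. Cleave with liposomes present, since the freed pore-forming domain aggregates.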